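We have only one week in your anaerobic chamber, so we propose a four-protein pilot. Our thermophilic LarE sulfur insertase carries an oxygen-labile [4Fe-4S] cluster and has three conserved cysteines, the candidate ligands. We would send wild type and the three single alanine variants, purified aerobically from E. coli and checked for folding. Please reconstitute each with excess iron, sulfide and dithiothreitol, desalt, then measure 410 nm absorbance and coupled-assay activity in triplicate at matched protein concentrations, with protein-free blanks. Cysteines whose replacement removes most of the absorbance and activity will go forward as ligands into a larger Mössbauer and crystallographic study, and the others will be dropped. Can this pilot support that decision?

Let's see, aerobic purification will probably destroy the cluster, but you're reconstituting anyway, and wild type will show whether that works. The folding checks cover gross structural damage, and matched concentrations make the comparison fair.

So what happens when we remove a real ligand? The rule assumes the cluster disappears. But two cysteines and the pocket remain, and we're supplying excess iron, sulfide and dithiothreitol, which is itself a thiol that can fill a vacant coordination site. A true ligand mutant could well assemble a cluster and keep it through anaerobic desalting. With only three candidate cysteines, even the wild type may manage with a nonprotein ligand on one iron.

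Would the absorbance tell us? Not reliably, since the band at 410 nm is broad, and a rescued cluster, a smaller cluster and protein-associated iron sulfide all absorb there. Protein-free blanks can't account for material that needs protein to carry it through the column.

Activity might help, but a rescued cluster could retain some, while an inactive variant might have lost a cysteine needed for sulfur transfer. And your rule requires both signals to fall, so a brown but inactive variant gets dropped. We could discard all three true ligands with beautifully consistent triplicates.

What would help within the week is a variant lacking all three cysteines, made beforehand and reconstituted alongside the rest. If it loses the absorbance while the singles keep it, that supports cluster binding by this set with tolerance of one substitution. If it stays brown, the absorbance isn't specific to that site. Neither outcome would clear an individual cysteine.

So the pilot can't support dropping anything. Send the triple variant as a fifth protein, use the week to set priorities, and carry all three cysteines into the Mössbauer and crystallographic work.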